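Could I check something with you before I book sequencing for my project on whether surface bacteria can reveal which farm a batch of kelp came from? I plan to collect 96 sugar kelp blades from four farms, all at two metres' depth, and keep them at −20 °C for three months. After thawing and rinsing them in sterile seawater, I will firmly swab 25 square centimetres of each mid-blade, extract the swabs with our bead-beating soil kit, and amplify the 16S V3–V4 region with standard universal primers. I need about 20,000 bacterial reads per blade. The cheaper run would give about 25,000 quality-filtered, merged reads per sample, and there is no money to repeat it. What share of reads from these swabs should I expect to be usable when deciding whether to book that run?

I start with what the cheaper run demands: 20,000 ÷ 25,000 = 80% of reads must be bacterial, even in a sample that gets average depth.

Quality filtering and merging are already counted, so I needn't subtract those again, although chimera removal may cost a little more. Reagent contamination seems unlikely to dominate a firm swab of 25 square centimetres. Rinsing should leave attached bacteria in place, and bead-beating should open most of them.

What else would amplify? Kelp plastids carry 16S genes, which standard V3–V4 primers generally recognise, and mitochondria may contribute too. These reads pass quality filters and merge perfectly well, so they would be among your 25,000.

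My first thought is that swabbing avoids most host DNA, as it often does on fresh, intact blades. But yours will have been frozen at −20 °C and thawed, which ruptures cells and softens the surface. Firm swabbing could then collect the plastid-rich outer layer, with many genome copies per cell. A rinse may remove some leaked material, but it won't stop the swab from releasing more, and the soil kit extracts both kinds of DNA. Discarding host reads afterwards cannot restore the lost depth.

I therefore can't justify assuming 80%. If half the reads were bacterial, you would have 25,000 × 0.5 = 12,500, and at one fifth you would have 25,000 × 0.2 = 5,000.

For planning, I would expect half or less to be usable, with wide variation between blades. That figure is a judgement and could be well off, but I am fairly confident that many blades would miss your target, so I wouldn't book that run yet.

I would swab the blades fresh and freeze the swabs instead. Then I would measure the bacterial share in a few extracts from each farm, perhaps using spare space on someone else's run, and book the depth that the poorer samples require.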